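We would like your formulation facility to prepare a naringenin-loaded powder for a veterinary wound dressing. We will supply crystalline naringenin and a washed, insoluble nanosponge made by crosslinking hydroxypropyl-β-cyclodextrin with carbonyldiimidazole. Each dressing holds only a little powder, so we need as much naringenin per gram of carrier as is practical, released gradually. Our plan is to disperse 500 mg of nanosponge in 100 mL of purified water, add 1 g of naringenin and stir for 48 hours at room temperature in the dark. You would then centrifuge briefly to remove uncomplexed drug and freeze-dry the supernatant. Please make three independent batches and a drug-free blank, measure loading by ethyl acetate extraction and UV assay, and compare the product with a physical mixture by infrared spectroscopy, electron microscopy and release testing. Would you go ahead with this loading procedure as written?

The carrier is washed and insoluble, and most of the gram of naringenin will also stay solid, since 100 mL of water dissolves only a few milligrams. That leaves me with two solids that a brief spin is unlikely to separate. I expect most of the loaded nanosponge to join the drug crystals in the discarded pellet. Keeping the supernatant makes sense for a soluble cyclodextrin, but washing should already have removed your soluble material. A colloidal fraction might stay suspended, though nothing here suggests it would be most of the carrier.

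The proposed tests could make that failure look like success. Extraction and UV measure naringenin whether it is complexed or free, so a tiny residue of dissolved drug and fine particles could show excellent loading. Freeze-drying alone could change its appearance, infrared bands and dissolution relative to a physical mixture. The blank would account for carrier absorbance but not for free drug, and three batches would simply repeat the same bias.

Could I just keep the pellet? That would recover the carrier, but mixed with a large excess of crystals. At one molecule per cyclodextrin cavity, 500 mg of nanosponge would hold somewhat under 100 mg of naringenin, with perhaps some more in the surrounding network. The leftover crystals would inflate the assay and dissolve slowly enough to mimic the gradual release you want. Light damage and insufficient mixing concern me little after 48 hours of stirring in the dark.

So I would not go ahead as written. I would dissolve the naringenin in ethanol, work the solution into the nanosponge in small portions, and dry it under vacuum, keeping all the solid. Ethanol weakens binding in the cavities, but it carries drug into the accessible pores and leaves it there on evaporation. I am confident this will recover far more product, though less sure how much drug the carrier can hold or how slowly it will release it.

Before making the three batches and blank, I would try about 100, 200 and 300 mg of drug per gram of carrier, using powder X-ray diffraction to detect crystals. I would then take forward the highest crystal-free loading that releases gradually in enough medium to keep solubility from setting the rate.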